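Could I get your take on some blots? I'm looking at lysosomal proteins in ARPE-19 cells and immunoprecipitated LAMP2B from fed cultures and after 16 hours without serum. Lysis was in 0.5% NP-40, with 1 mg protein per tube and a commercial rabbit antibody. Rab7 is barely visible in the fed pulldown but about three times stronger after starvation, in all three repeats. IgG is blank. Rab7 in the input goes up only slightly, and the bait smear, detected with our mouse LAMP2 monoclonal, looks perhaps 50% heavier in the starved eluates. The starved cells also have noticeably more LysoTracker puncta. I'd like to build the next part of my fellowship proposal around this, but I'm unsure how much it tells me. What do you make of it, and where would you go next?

It's a reproducible lead, but the Rab7 could be coming down with LAMP2A. Check which rabbit antibody you have, because Abcam's anti-LAMP2B ab18529 can also precipitate LAMP2A, to an extent you'd need to measure. Prolonged serum withdrawal can raise lysosomal LAMP2A, which could explain both the heavier smear and the extra Rab7. Your monoclonal probably sees all isoforms, and blank IgG doesn't exclude this.

First, blot fed and starved eluates for LAMP2A (ab18528). If it's there, repeat in cells lacking only LAMP2A (target exon 9A), confirming that LAMP2B and Rab7 remain in the input. A LAMP2B partner should persist there and fade with LAMP2B-specific knockdown.

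Correcting for the extra bait takes threefold down to about twofold, before allowing for the higher Rab7 input, and a barely visible fed band makes that ratio shaky. Run a dilution series and quantify Rab7 against bait for each repeat. PNGase F will collapse the smear into something measurable.

With more acidic compartments, you may also simply be recovering more Rab7-bearing membrane, since 0.5% NP-40 can leave membrane patches intact. Probe for bystanders such as LAMP1 and TMEM192, comparing your usual lysis with 1% DDM and a 100,000 g spin for 30 minutes. If they track with Rab7, membrane carryover is likely. If Rab7 stays enriched without them, you have a selective association, worth following with a reciprocal IP and Rab7 Q67L versus T22N. A 2, 6 and 16 hour time course would show whether it precedes lysosomal expansion.

For the fellowship, say that serum withdrawal increases Rab7 recovery with an anti-LAMP2B antibody, with the isoform still to be established, and frame the aim around how starvation remodels these lysosomes, so it survives either result.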